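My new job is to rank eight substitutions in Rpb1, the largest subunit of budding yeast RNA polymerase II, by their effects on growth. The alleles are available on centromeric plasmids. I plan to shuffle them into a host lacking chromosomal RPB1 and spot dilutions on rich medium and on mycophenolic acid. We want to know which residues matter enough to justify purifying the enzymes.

Those spots will reflect the plasmid and host as well as the substitution. Some yeast H3/H4 mutants lose sensitivities or grow more poorly when moved from integrated library strains to plasmids in a new host, and which behavior is truer is unsettled. I don't know that Rpb1 does this, but it gives me reason to check.

I'll put each allele at the native locus in a verified haploid, making a wild-type replacement identically. Then I'll compare several independent, sequenced isolates and backcross them. We'll purify the mutants whose defects travel with the allele.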